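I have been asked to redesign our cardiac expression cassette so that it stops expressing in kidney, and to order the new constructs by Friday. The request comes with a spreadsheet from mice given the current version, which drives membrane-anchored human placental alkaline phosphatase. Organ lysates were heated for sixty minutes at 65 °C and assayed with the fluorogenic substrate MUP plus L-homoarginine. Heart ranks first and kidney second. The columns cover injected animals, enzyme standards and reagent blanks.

Before I design anything, I need to know whether there is a leak to repair. Kidneys from mice that never saw a vector can read high in this assay, because some of their own phosphatase activity survives the heat and the inhibitor. None of these columns measures that. If it explains the ranking, every new cassette will seem to fail in just the same way.

I will ask for several vehicle-treated mice of matching strain and sex, and assay their organs alongside our treated material. After converting slopes against the standards and dividing by protein, I want treated minus vehicle for each organ, with a confidence interval. I cannot borrow a correction, since the evidence is sparse and gives no magnitude.

I also need reporter staining with positive and vehicle controls, or reporter mRNA if only frozen tissue remains. A renal excess backed by either would justify redesign. Equally high kidneys with negative staining would mean dropping kidney from the ranking and explaining why.

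For Friday, my answer is that renal expression is unresolved, the signal is probably endogenous, and the order should wait.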